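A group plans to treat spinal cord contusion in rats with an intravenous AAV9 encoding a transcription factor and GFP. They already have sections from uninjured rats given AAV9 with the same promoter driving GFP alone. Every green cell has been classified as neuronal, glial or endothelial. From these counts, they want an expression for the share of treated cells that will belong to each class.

A cell is counted only if it survives, receives vector and expresses detectably. For class i, let N be surviving cells, d the fraction receiving vector, and e the fraction of those expressing. Then

shareᵢ = Nᵢdᵢeᵢ / ΣⱼNⱼdⱼeⱼ.

Injury and cargo can each alter all three factors. The existing shares carry over only if every class's product scales equally, which matching capsid and promoter cannot guarantee. The discrepancy in these rats is unknown, so measure the products directly. Give contused rats the therapeutic construct at the intended dose and time, co-stain for cell identity, and count again.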